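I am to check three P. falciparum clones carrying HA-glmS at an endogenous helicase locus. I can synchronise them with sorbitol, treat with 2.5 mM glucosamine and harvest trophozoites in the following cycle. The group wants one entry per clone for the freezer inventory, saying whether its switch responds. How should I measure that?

The easy comparison is treated against untreated, which makes an engineered line its own reference. That gives me pause, because installing a switch can move expression before anyone uses it. The trouble comes when the untreated level is then read as normal. HA-glmS insertion can, for unknown reasons, raise expression enough that an impressive knockdown leaves nearly the parental amount.

These clones could well have such a shift. But the inventory asks only whether glucosamine lowers the protein, and a fall answers that from any starting level. Knowing the parent's expression wouldn't change a single entry.

So I'll use anti-HA. I'll split each clone with and without glucosamine, harvest at matched stages in three biological replicates, and normalise to a loading control. Each entry will say whether the signal drops, and by how much relative to that clone untreated.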